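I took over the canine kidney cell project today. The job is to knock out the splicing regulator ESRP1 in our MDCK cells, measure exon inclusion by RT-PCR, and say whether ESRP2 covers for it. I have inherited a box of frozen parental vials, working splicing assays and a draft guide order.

That order can wait until I know what these cells express. Wild-type HAP1 can be missing FASTKD2, although labs get different answers on that. It tells me nothing about MDCK except that I should check my own vials.

If ESRP1 is silent, I would delete it, see nothing and wrongly credit ESRP2. If ESRP2 is silent, my knockout would lack both, and I might wrongly decide that ESRP2 is incapable of covering. Extra clones and an add-back would inherit the same gap.

So I will run RT-PCR and westerns for both, next to a canine line known to express them. That control matters because our antibodies might not recognize the dog proteins. If ESRP1 is missing, I will choose another line. If ESRP2 is missing, I will report it and restore it in parent and knockout. A smaller splicing shift would then support compensation.

Once I have clones, I will blot both again, since ESRP2 could climb or drop after editing. The ESRP1 add-back should undo any such change.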